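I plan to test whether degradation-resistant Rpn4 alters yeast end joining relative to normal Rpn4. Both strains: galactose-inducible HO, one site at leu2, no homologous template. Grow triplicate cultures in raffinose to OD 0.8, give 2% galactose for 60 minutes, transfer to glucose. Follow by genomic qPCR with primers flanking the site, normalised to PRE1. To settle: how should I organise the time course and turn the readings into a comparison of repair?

Let's follow one leu2 molecule. While intact, it amplifies. Once HO cuts, it disappears from our signal, although its cell still contributes PRE1. It can then rejoin and reappear, or be resected and remain invisible. Small junction changes usually count as repair, while deletions removing a primer site are missed.

Some molecules never get cut, and that share might differ between strains. If one strain retains 10% and the other 30%, we have a twenty-point gap before any repair. Our assay measures this directly, though, so sampling at the glucose transfer lets us express recovery per broken molecule. Unequal cutting then need not mislead us.

A precisely rejoined molecule can also be cut again by leftover HO. Glucose represses transcription quickly and HO is short-lived, so we expect an initial lag, and should avoid judging repair from the first half hour alone.

Finally, an intact molecule can be copied while cells with broken chromosomes arrest. With 10% uncut, one extra doubling raises the intact fraction to roughly 18% without repair. That is a modest contribution over the first couple of hours after efficient cutting, but it would dominate overnight.

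So we sample before galactose, at transfer, and at 30, 60, 90, 120 and 180 minutes in glucose, stopping each sample immediately and tracking cell number. We calculate the efficiency-corrected site-to-PRE1 ratio and divide by that culture's pre-galactose ratio to obtain the intact fraction, F. Recovery is then (F at time t minus F at transfer) divided by (1 minus F at transfer). A rise from 0.2 to 0.4, for example, means 25% recovery. We report cutting separately and compare the recovery curves, giving most weight to the first two hours, before much outgrowth. Consistently lower recovery there with stabilised Rpn4 indicates reduced end joining.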